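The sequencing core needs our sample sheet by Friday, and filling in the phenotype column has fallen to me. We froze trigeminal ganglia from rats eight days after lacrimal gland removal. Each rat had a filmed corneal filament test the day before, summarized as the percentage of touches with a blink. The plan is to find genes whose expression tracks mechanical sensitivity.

Every gene association will inherit whatever this column measures, so I need to know when those blinks began. At this stage, an eye can be sluggish under pressure and still blink as the filament comes off. Suppose one rat blinks during one of ten presses and only after seven others. It gets 80% and outranks a rat that blinks during five and never afterward. On pressure, they score 10% and 50%. Pooling could flip the sign of my associations.

I'll mask the identities and mark touchdown and liftoff in every clip. Closures starting between the marks count toward pressure. Fresh closures shortly after liftoff count toward release, using a provisional half second that I'll check against unstimulated footage.

The phenotype will be 100 times the touches with a pressure blink, divided by valid touches. Release-only percentage gets another column, and their total gets a third.

Support for this pattern is thin, so I'll check whether our rankings actually change. Nobody knows what causes release blinks, so I won't describe genes that track them as pain genes.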